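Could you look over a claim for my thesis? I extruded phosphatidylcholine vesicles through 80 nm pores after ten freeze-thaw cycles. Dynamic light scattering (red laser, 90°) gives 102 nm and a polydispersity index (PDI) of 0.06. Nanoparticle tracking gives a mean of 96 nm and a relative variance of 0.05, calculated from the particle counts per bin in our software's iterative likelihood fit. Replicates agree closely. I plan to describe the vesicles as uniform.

Go ahead and call them uniform by the customary 0.1 criterion. A small tracking variance can mislead after thin-shell conversion to intensity weighting, which tends to push it about 40% below PDI. Yours comes from particle counts, so that artificial narrowing never entered the calculation.

Read the results as you normally would. Both widths are below 0.1 and differ by just 0.01, while the tracking mean is an ordinary 6% lower. Report both pairs with their replicate spread, labelling tracking as number-weighted and light scattering as intensity-weighted.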